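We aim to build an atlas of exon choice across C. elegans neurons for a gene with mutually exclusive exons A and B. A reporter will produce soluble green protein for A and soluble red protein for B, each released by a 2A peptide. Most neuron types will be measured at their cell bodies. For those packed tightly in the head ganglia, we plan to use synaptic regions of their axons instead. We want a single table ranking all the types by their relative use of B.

Start with what a pixel records. Each signal is the local amount of a reporter product multiplied by its detection efficiency, which includes brightness and microscope settings. Let m be the local molar ratio of B product to A product, and let k be red efficiency divided by green efficiency. The measured B-to-A ratio is R1 = m × k.

Next, write m = s × c, where s is the ratio set by splicing and c describes how the reading at that location departs from it. Comparing two neuron types at fixed settings cancels k, but leaves both their ratio of s values and their ratio of c values.

It is tempting to assume that soluble proteins make c uniform. Yet in larval fly motor neurons, reporters for mutually exclusive cacophony exons favor the dominant exon more in terminals than in cell bodies, possibly reflecting selective transport and local translation of reporter transcripts. A comparable shift in worms would let imaging location reorder the atlas.

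The main step is therefore to fix one compartment for all types. To admit a second, image both compartments of the same identified neuron types in a few worms, with matched, unsaturated settings. Pool only where they agree more closely than the differences the atlas must resolve.

Finally, remove k. Build a color-swapped reporter and image the same compartment at the same settings. If reading frame selects the color, the upstream fluorophore must lack stop codons when read out of frame, as EGFP and mRFP1 do. Avoid mRFP1 aggregates when measuring. Provided both constructs splice alike, the new B-to-A ratio is R2 = m/k, so m = √(R1 × R2). This leaves c in place, and native isoform proportions need independent confirmation.

We will rank every type by its cell body ratio, using sparser labeling to resolve the crowded ganglia.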